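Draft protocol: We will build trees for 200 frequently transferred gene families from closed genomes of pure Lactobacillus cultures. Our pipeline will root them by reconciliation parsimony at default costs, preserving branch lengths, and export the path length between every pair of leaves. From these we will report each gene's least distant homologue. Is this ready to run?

Comments: Contaminating sequence is the usual fear with mobile genes, but closed genomes from pure cultures answer it.

The draft orients tangled histories by their event costs. With frequent transfer, that tends to put roots too near the tips, so studies of ancestry need a higher transfer cost or, for families like these, minimal ancestor deviation rooting. Your roots may well be wrong. However, the error matters only if the output depends on the root, and the path between two leaves has the same length wherever the root sits. The protocol is ready.

1. Build the trees with branch lengths.
2. Run the pipeline at its default costs.
3. Export the pairwise distances, and report the smallest for each gene.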